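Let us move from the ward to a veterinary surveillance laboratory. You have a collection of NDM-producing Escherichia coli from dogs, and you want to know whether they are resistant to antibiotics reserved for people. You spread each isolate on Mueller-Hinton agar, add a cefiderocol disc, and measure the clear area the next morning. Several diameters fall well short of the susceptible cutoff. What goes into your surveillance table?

For those isolates, you write "pending". In Enterobacterales with metallo-β-lactamases, this disc can signal resistance that is not there, probably in part because the drug's uptake depends on available iron. You might expect trouble only inside the area of technical uncertainty, but it extends to smaller zones too. So take every resistant or borderline isolate to microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, and enter the category that the MIC gives. Some may really be resistant. We know little about the error rate in animal isolates, so compare your two sets of readings.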